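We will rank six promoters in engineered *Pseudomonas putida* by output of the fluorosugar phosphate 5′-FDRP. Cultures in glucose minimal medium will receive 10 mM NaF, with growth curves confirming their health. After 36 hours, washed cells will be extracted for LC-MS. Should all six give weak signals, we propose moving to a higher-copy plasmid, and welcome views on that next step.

The ranking rests on one side of a separation, with the other side presumed empty. If the target crosses over, every total comes out low. Marine ecologists meet this when they collect microbes on sterilising filters: the smallest cells pass through and are underrepresented in the census.

Here the unexamined side is the spent medium. Product there would make good promoters look feeble, and you could spend weeks rebuilding strains that already work.

Although a charged compound might be expected to stay inside, most 5′-FDRP is outside these cells after a day or two with fluoride. Growth curves offer no reassurance, since they conceal fluoride-associated membrane damage. An exporter may also contribute.

Please make supernatant analysis the next step, ahead of any cloning, with standards covering the submicromolar range. Retain the wash, and spike pellets before extraction to measure recovery. Then add the recovery-corrected amounts in all three fractions and rank the promoters by total product per milligram of dry cells.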